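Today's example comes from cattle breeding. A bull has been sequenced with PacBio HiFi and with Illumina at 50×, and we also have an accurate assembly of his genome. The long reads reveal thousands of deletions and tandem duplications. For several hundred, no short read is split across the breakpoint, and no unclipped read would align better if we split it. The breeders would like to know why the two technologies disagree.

For a read to reveal a junction, two things must happen. The junction must differ from the reference, and the machine must read it properly. If you blame identical repeats straight away, you have skipped the second condition. In humans, about three in four unsupported duplications have distinguishable junctions, yet hardly any clean reads cross them. So we measure both conditions.

Start by reconstructing the bull's alternative alleles. Pick variants at least 4 kb apart, sort the long reads by allele, and build a consensus with 2 kb on each side. Keep it only if it contains a single structural variant of the right size, at least three spanning reads match closely, and that haplotype shows no leftover variants. Take care here, because a wrong base looks novel and also makes good reads look faulty.

Second, slide a read-length window through every position crossing a breakpoint. Align each window to the local reference, and to that reference edited to carry only the variant. Divide the number that prefer the edited version by the total. We call this expected support.

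Third, map the real short reads to your alleles and count those crossing a breakpoint without a mismatch or indel. Plain depth won't do, as noisy reads and other repeat copies inflate it. A heterozygous junction gets about 25 reads before errors, so take supported variants as your realistic baseline.

Fourth, cross-tabulate and report each class's share, keeping deletions separate because repeat identity matters more for them. Expected support below 0.3 means an uninformative junction. At 0.5 or above, fewer than five clean reads suggests poor sequencing. The problems can coexist. If both measures are high, inspect the aligner and caller thresholds, since even tiny score gains were counted.

Finally, simulate reads of matching length and depth from his assembly. If sequencing is responsible, the distinctive junctions should gain support.

Cattle proportions may differ from human ones, as may complex loci. Nor will these counts distinguish dropout from base errors or mismapping.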